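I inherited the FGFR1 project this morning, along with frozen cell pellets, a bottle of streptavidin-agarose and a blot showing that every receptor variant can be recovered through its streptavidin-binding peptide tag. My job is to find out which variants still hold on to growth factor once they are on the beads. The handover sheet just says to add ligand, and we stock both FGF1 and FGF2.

I should thaw the FGF2. On charge alone I would have expected the less basic FGF1 to be cleaner, but it can cling to streptavidin-agarose, and my blot cannot distinguish that from receptor binding.

Each tube will get 5 µg FGF2 for an hour at 4°C, then washes in buffer with 0.3% Nonidet P-40 and finally PBS. I also need matching beads with ligand but no receptor. These conditions have little validation behind them, so I will rank variants only once that blank comes out much fainter than wild type.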